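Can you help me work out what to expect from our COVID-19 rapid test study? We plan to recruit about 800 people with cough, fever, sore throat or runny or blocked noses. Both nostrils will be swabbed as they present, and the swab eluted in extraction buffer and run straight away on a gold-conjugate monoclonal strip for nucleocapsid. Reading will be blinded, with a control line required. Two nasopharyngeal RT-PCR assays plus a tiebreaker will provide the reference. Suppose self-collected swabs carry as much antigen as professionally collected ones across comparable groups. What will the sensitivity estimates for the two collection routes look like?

Let's follow a nucleocapsid molecule from the nose to the test line. It starts inside a virion or infected cell, gets rubbed onto a swab, and within moments is in extraction buffer, where detergent releases it. There is no transport or storage in which it could dry out or degrade appreciably, and the virus needn't stay viable. Over the next few minutes it binds a gold-labelled antibody, travels along the membrane and is captured. Its epitopes should still be intact, and nothing in that journey depends on who held the swab.

What travels with it? We might have mucus, a little blood or some nasal spray, which could slow flow, hide a faint line or create a false one. But the buffer dilutes and disperses these, and serious flow failures show up as a missing control line. Subtler interference could cost an occasional weak positive. To separate the routes, it would have to be both common and concentrated in one group, changing perhaps one positive result in ten. With comparable patients swabbed at the same site, that is unlikely.

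We should also allow for the reference sampling deeper and detecting much less virus. Some PCR-positive people will have too little nasal antigen to make a line, but that lowers sensitivity equally for both routes.

So we should expect similar sensitivities for self-collection and professional collection, plausibly around 75 to 85% as a rough guide if most people present early, with misses concentrated at high Ct. If 20% of the 800 are infected and the groups are equal, we have about 80 positives per route. That gives roughly nine percentage points of uncertainty either side of each estimate, and about twelve on their difference. A gap of several points would therefore be ordinary sampling variation.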